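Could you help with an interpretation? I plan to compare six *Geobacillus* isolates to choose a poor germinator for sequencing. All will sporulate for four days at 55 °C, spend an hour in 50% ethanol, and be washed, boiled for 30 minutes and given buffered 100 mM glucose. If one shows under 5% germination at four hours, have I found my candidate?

Immature spores would be the usual worry, but four days at 55 °C is the right schedule. I'm more concerned that you would be judging a native ability after a harsh, habitual temperature step. Working parts often fail long before the whole looks damaged. Cell vesicles called endosomes, for instance, can emerge from freezing to form membranes that still bind virus but no longer fuse with it.

Your boiled spores could likewise look sound yet ignore glucose, and you might sequence a perfectly good germinator.

What you need to know about *Geobacillus* is that ethanol and heat each activate it, whereas ethanol followed by heat drives germination to 5% or less, even in preparations that otherwise germinate well. Keep the ethanol hour at 25 °C, wash four times in water, and omit the boiling. Before choosing any poor responder, confirm it in a separate portion given only water washes and heat.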